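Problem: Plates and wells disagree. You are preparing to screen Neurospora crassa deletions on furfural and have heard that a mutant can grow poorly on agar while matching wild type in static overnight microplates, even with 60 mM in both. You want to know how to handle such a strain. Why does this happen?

A strain really can be sensitive on agar and normal in wells, but nobody knows why. Early absorbance might mostly register germination and initial biomass, missing later extension. Or the defect might need harsher stress: that dose halts wild type for roughly 40 hours on agar, against five in liquid.

Remedy: Use both formats, with untreated, moderate and strong doses, and assess germination, lag and growth individually. Follow colonies for days, comparing treated-to-untreated extension ratios with wild type's. Retain any strain with a repeatable defect, even if only agar reveals it.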